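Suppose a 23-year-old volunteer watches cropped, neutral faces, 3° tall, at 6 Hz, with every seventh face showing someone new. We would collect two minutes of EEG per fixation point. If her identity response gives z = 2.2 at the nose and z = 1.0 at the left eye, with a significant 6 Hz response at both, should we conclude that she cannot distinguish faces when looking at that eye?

Retest with faces 6.7–12° tall before concluding anything. The summed identity harmonics contain response plus noise, and z = (sum − neighboring-bin mean) ÷ neighboring-bin standard deviation. Passing therefore requires an excess above 1.64 noise deviations.

Faces of 3° weaken the response, for reasons still unsettled. As the excess shrinks toward that cutoff, noise can tip the verdict, and most young adults pass at only some positions. The base response lies outside this sum and almost always passes anyway.

Treat her miss as inconclusive and enlarge the faces, fixating just below the nasion if only one recording fits.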